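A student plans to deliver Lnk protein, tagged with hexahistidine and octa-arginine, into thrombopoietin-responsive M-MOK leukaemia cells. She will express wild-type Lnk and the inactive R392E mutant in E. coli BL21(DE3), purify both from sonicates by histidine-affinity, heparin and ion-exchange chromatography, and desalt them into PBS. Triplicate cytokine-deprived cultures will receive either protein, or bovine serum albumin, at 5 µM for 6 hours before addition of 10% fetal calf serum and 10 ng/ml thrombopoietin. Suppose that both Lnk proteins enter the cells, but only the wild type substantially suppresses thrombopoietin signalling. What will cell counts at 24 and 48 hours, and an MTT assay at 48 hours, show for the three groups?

Lnk restrains thrombopoietin signalling through its SH2 domain, which R392E disables, so I expect the wild type to weaken the growth stimulus. Could endotoxin or other bacterial material suppress growth instead? Three chromatography steps should reduce contamination, though a cationic protein may retain some endotoxin. However, leukaemia lines generally tolerate traces well, and the mutant shares the host, tags and purification. A false wild-type effect would require a large difference in toxicity between nearly identical preparations, which seems unlikely. Shared toxicity, including any from octa-arginine, would show up as the mutant falling below albumin.

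I also wonder whether serum could sustain growth as the delivered protein degrades. That could make inhibition incomplete, but substantially suppressing the added growth factor should still leave a deficit over one or two divisions.

I therefore expect the albumin and R392E cultures to grow similarly, with wild-type counts modestly lower at 24 hours and more clearly lower at 48 hours. The 48-hour MTT signal should follow the same pattern, low for wild type and similar for both controls. That would support SH2-dependent growth inhibition, although these measurements alone would not separate slower division from increased death.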